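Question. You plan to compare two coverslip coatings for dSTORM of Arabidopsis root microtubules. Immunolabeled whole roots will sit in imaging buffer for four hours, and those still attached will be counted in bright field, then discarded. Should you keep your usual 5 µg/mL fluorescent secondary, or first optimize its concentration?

Model answer. Heavy labeling of a thick specimen invites caution, because locating molecules individually requires separated flashes on a dark background. In roots, ordinary secondary concentrations can give enough haze and overlap to prevent reconstruction. Labs differ on this, so anyone reconstructing filaments should check dilutions around 0.04-0.1 µg/mL, with the primary near 1 µg/mL.

Here, however, the result is a bright-field count. These roots might well make poor dSTORM specimens, but no blink will be fitted, and fluorescent haze cannot change whether a root is scored as attached. Optimization would not improve the comparison. Keep 5 µg/mL, treat both groups identically, and choose the coating that retains the larger fraction of roots.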